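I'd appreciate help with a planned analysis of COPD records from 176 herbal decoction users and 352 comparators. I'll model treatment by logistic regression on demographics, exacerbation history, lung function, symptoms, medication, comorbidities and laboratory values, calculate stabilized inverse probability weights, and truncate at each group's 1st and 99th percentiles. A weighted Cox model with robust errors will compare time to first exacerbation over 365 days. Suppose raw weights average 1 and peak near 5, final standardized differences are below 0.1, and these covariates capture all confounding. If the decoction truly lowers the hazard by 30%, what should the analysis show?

Inverse probability weighting grew out of survey sampling, where every unit has a known, nonzero chance of selection. Applied to treatment records, it relies on measured confounders, an adequate propensity model and enough overlap that each kind of patient could have received either treatment. These records appear to qualify. Complete measurement of confounding is assumed, stabilized weights averaging 1 and peaking near 5 suggest reasonable overlap, and the achieved balance supports the model.

The truncation cutoff could still matter in two ways. A loose cutoff might let a few patients dominate, but a weight of 5 represents only about 3% of the treated group or 1.4% of the comparators, even before capping. Dominance would require weights in the tens. A tight cutoff might restore confounding, but these percentiles alter only about two users and four comparators in each tail, and by modest amounts. The final standardized differences below 0.1 indicate that balance survives. Another reasonable cutoff, or none, would probably move the hazard ratio by a few hundredths at most, well within sampling error.

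The analysis should therefore show a hazard ratio near 0.70, with the weighted exacerbation-free curve higher for decoction users. The estimate is a population-average effect, so it may lie slightly closer to 1 if the 30% reduction applies to individual hazards. As a rough illustration, if 50% of comparators exacerbate within 365 days, about 38% of users would, and the 95% interval for the hazard ratio would be around 0.5 to 1.0, so statistical significance is not assured.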